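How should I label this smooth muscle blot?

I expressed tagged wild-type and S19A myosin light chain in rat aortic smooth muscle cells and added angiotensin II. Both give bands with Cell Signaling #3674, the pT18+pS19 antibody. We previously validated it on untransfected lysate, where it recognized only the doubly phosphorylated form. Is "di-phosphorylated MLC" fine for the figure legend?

Your validation used native protein, but one lane contains S19A. On blots, #3674 also detects that mutant with just T18 phosphorylated. Native lysates probably hide this because their mono-phosphorylated MLC is mostly pS19, and immunofluorescence can miss it too.

Label the panel with the antibody's name, and add T18A and T18A/S19A, which should both be negative. Since the evidence comes from endothelial cells, check on a Phos-tag blot that your S19A signal aligns with singly phosphorylated, identically tagged wild type. If so, describe it as T18 mono-phosphorylation.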